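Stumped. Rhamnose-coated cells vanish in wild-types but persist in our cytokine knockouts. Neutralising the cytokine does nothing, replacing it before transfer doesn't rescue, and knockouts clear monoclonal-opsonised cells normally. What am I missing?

Your knockouts probably lack pre-existing anti-rhamnose antibodies. If the cytokine shapes the B cells that make them, or the microbiota that prime them, acute neutralisation or replacement would do nothing, while a monoclonal would bypass the defect.

Compare serum IgM and IgG binding to coated and uncoated cells by flow, including IgG subclasses, since normal totals can hide a shift to less effective ones. Then give both genotypes about 200 µl of the same wild-type serum pool intravenously before transfer. Rescue that disappears after rhamnose adsorption would clinch it. Use co-housed littermates to separate genotype from flora.

If antibodies are normal in amount and subclass, suspect complement, which an IgG monoclonal may not need. Compare C3 deposition on coated cells in each fresh serum, and try rescue with fresh versus heat-inactivated wild-type serum.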